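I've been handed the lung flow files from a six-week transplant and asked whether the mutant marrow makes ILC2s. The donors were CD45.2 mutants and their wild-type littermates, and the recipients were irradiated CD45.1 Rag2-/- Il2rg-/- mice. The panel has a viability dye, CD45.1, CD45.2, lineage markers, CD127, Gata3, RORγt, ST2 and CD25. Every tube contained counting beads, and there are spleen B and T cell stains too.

My first question is whether I could mistake a recipient cell for a donor cell. This host strain can carry a few Lineage- CD127+ lung cells that are Gata3-high but negative for ST2 and CD25. Only some labs find them, and staining an untransplanted animal is how to check a colony. They confuse attribution when graft and recipient have the same CD45 allele and nothing else tells them apart.

Here the recipients are CD45.1, both donors are CD45.2, and both antibodies are in the panel. Any leftover host cells will fall outside my donor gate, so I need no extra cohort or genotyping to establish origin.

I'll do the ordinary analysis. I'll select live CD45.2+ CD45.1- singlets, then Lineage- CD127+ Gata3-high RORγt- cells, and read ST2 and CD25 to show maturity. I'll convert events to cells per lung with the beads, confirm engraftment from the spleens, and compare the genotypes. If mutant recipients have a clear mature population in that gate, I'll report that the mutant marrow makes ILC2s.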